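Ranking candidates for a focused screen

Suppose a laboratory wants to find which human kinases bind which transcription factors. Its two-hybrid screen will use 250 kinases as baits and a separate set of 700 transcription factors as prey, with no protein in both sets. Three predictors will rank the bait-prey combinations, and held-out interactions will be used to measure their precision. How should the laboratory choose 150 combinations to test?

When candidates include proteins paired with themselves, a predictor can earn a high score by listing homodimers while offering hardly any new partners. Such pairs then need to be counted and scored separately. Here the baits and prey come from sets that share no member, so every candidate joins two different proteins and a single ranking is right. The laboratory should exclude training pairs, compare the predictors by held-out precision and precision-recall area, and test the best model's top 150 untested combinations alongside positive and random reference pairs.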